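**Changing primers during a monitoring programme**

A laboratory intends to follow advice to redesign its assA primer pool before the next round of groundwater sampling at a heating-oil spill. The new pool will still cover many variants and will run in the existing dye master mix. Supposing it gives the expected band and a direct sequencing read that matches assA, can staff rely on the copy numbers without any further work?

The new pool is still broad, and the dye still reports any double-stranded DNA. Such assA assays can pass both checks although most clusters from reamplified product cannot be confirmed as target. Redesign is worth trying, but recheck coverage and specificity.

Cluster shares don't measure inflation, so clone original product, without reamplification, from a high-count and a background sample. Identify about 20 clones apiece through DNA and protein searches of a general database. Accept counts when assA predominates and no extra bands appear. Until then, report possibly inflated apparent copies, and never call them conservative.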